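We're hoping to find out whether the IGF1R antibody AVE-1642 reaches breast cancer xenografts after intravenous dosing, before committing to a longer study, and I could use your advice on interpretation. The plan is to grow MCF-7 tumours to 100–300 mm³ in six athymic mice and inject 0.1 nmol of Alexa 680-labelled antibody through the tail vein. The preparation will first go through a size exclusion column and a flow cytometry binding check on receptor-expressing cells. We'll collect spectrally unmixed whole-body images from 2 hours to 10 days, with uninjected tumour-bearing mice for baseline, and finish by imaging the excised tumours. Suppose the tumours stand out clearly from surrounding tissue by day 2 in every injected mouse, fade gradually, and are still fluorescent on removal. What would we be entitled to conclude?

You could conclude that intravenous AVE-1642 reaches these xenografts and that its label persists there for days, which supports proceeding with the longer study. Size exclusion removes free dye, which would in any case clear much faster, and flow cytometry confirms that the labelled antibody still binds. Unmixing and the uninjected mice account for autofluorescence, while the excised tumours place the signal in the tumour itself. Accumulation over a day or two followed by slow fading also fits an IgG. Some uptake will reflect leaky tumour vessels, so claiming IGF1R-dependent retention would require an isotype or blocking control. Your question is about delivery, however, and antibody arriving that way has still arrived.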